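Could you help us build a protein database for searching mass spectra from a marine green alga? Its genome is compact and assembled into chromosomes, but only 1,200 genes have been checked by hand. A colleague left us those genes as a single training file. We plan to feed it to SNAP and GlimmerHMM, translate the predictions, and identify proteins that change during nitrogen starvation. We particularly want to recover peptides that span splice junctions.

A junction peptide can only match if the exon boundaries are right, so settle the training before translating anything. First find out how much flanking DNA your colleague included. That choice can matter as much as the number of genes. The customary 1,000 bases can cost SNAP up to about ten points of exon accuracy, while GlimmerHMM may be unaffected or slightly helped. Each needs its own setting.

1. Reserve one chromosome's curated genes for a final test, and hold out a separate group for tuning.
2. Export the remaining genes three times, with 250, 500 and 1,000 bases on each side. Shift the exon coordinates to match, and verify that every export contains the same genes.
3. Train both programs on all three exports, leaving finer settings alone. Predict across the chromosomes that carry the tuning genes.
4. Score only from each tuning gene's start codon to its stop codon, since outside predictions may be real genes. Count an exon as correct when both boundaries match. Divide correct exons by reference exons for sensitivity, and by predicted exons for specificity.
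5. Choose each program's flank by these exon scores, which suit your junction peptides. Whole-gene scores can stay flat while exons get worse.
6. Keep separate exports unless one length suits both. If your pipeline forces sharing, favor the program whose scores depend more on length.
7. Resample the training genes to see whether the ranking holds, then score the reserved chromosome once. Redo the comparison if you add training genes.

Now predict across the genome and translate the results for your database. If you cannot run the comparison, 250 bases is a reasonable start for SNAP in a compact genome. Support for that value is limited, and your alga may prefer another. Treat gaps of a point or two as possible noise.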